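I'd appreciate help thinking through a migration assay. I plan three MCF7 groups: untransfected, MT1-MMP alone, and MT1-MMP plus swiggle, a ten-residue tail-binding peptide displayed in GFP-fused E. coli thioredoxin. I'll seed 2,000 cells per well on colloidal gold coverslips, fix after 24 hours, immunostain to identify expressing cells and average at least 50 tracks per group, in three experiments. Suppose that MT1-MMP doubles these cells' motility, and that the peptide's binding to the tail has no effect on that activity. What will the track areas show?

Let's follow a cell through the experiment and see what could change its track besides the protease. First it gets transfected, which the baseline cells do not. That can slow cells somewhat, but both MT1-MMP groups share the treatment, and staining lets us score the expressers. A second plasmid could lower protease expression, so we keep the MT1-MMP dose and total DNA matched.

Next, the third group makes GFP and bacterial thioredoxin. Could those alter movement on their own? To mimic full inhibition, they would have to halve motility. GFP is generally well tolerated at ordinary levels, and inserting the peptide in thioredoxin's active-site loop, as is usual, disrupts its redox activity. We have no particular reason to expect an effect that large. An empty-scaffold group would help us interpret a difference if one appeared, but its absence doesn't change our prediction.

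Then the cell lands on gold particles over a protein coat. Could MT1-MMP loosen the gold by digesting that coat? The enzyme is membrane-anchored, so any loosening should mostly occur where the cell already travels, and it would apply to both expressing groups. With 2,000 cells on a typical coverslip, tracks should mostly stay separate, and 24 hours allows only limited division. Fixation and staining come after the tracks are made and should preserve them with gentle washing. Gold quenches fluorescence only at very short range, so we can still identify our cells.

We should therefore see tracks roughly twice the untransfected area with MT1-MMP alone, and about equally large tracks with MT1-MMP plus swiggle. The ratio may fall a little below two because even a stationary cell clears its own footprint, but swiggle should produce no meaningful reduction.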